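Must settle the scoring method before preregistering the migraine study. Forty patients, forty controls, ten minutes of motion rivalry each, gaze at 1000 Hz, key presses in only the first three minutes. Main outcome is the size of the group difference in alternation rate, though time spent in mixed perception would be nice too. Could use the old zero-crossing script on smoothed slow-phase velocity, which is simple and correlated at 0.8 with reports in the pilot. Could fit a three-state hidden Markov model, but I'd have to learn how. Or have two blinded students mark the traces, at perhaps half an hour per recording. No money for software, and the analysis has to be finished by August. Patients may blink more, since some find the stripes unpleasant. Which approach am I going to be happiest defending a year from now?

You'll be happiest with the zero-crossing script, with calibration, explicit blink handling and a blinded manual check. Despite correlating at 0.8, it may overcount slow switchers through false detections and undercount fast ones through misses, shrinking your group difference. Extra blinks in patients could also create a false one.

Preregister these steps:

1. Remove saccades, mask about 100 ms either side of blinks, and calculate rates over valid time, counting no switches across gaps. Exclude recordings with more than 30% missing.
2. Add a dead band around zero and a minimum duration of about 400 ms, tuned on the pilot and then frozen.
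3. Regress script rate on key press rate by group in the first three minutes. Noisy presses also flatten the slope, so check it against a short replay with physical reversals. If the groups share a line, divide their difference by its slope. Otherwise, correct each as (rate minus intercept)/slope. Bootstrap both stages and report raw and corrected differences, since calibration may change during passive viewing.
4. Insert patient-like gaps into clean control traces and measure how far the rates move.
5. Have both students mark the same ten recordings per group, which costs ten hours each.

Time in the dead band can be an exploratory measure of mixed perception, though it also reflects poor following. The hidden Markov model would only be worth learning if mixed perception were primary, and it would still need validation.

Your fallback, triggered if corrected scoring bias in held-out data differs between groups by more than, say, 5% of the mean rate, is full manual marking, calibrated likewise. At 40 hours per student, that should fit before August.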